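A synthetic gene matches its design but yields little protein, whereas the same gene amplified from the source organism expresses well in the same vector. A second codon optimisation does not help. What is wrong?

Most likely, the two genes don't encode the same protein. The synthetic gene was presumably designed from a database entry, whereas the amplified one carries what the organism really has. A sequencing or assembly error, wrong start codon, mispredicted exon or strain difference could give an unstable protein, and every codon optimisation would preserve it.

Sequence the working plasmid, translate its insert and align that with the synthetic protein, including both ends, the tag and the vector junctions. Inspect every difference, since even one substitution can be enough. An alignment with close homologues will help you choose among several: look for a lost conserved cysteine, a new proline or a short run of mismatches beside a gap. If the proteins differ, correct the synthetic gene to match and compare expression again.

If the proteins are identical, the next suspect is poor translation initiation, since both optimised versions may form RNA structure around the start codon. Restore the first 15 to 20 native codons and match the upstream spacing exactly. Whole-plasmid sequencing will also reveal any promoter or backbone difference between the supposedly identical vectors.

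Should that fail, blot total and soluble fractions. Protein that is made but insoluble suggests that recoding has disturbed folding, and swapping halves between the genes will locate the responsible region. If you simply need protein, carry on with the native clone once you have its sequence.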